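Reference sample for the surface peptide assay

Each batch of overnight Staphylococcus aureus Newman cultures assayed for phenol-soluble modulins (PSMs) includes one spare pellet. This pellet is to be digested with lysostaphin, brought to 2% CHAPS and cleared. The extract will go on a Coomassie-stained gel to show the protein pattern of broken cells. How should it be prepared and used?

This treatment is unsuitable for quantifying PSM in overnight Newman, where it yields less than washing intact cells. The spare pellet, however, only supplies a picture of the proteins that escape on breakage. Its PSM recovery has no bearing on that job, so ordinary lysis is correct.

1. Digest the pellet with lysostaphin as usual. Opening the wall releases the cytosolic proteins that a positive control must contain.
2. Bring the digest to 2% CHAPS and centrifuge it. Clearing removes debris that would streak the lane.
3. Remove guanidine from any assay washes going on the same gel, for example by precipitation with 10% trichloroacetic acid. Guanidine interferes with SDS-PAGE.
4. Load equal cell equivalents of lysate and wash, so that differences between lanes do not merely reflect the number of cells used.
5. Compare the patterns. A sparser wash lane is evidence against gross lysis, though small peptides might still have escaped.
6. File the gel image with the batch record, and keep using the cleared lysate as the breakage control.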